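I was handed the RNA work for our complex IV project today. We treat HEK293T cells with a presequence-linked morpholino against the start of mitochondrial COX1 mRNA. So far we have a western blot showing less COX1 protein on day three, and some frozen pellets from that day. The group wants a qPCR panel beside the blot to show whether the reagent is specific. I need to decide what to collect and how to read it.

My first thought was that a specific morpholino should leave the RNA alone, since it cannot cleave it. That criterion could make me discard a good reagent. In cultured human cells, blocking the 5′ end of COX1 can lower its mRNA quickly and strongly. Isolated mitochondria don't show this, so they are no guide. What I need to ask is whether the loss is selective.

The day-three pellets won't settle that, because other mitochondrial transcripts dip slightly by then. I'll start afresh.

1. I'll check that the oligo binds within roughly the first 40 nucleotides, then titrate from about 2 µM with an endosomal delivery reagent.
2. I'll label new mitochondrial proteins under emetine at three hours. Synthesis should already be down, whereas the blot takes days to change.
3. I'll collect RNA at 4, 8, 24, 48 and 72 hours, judging specificity within 48.
4. I'll calculate 2^(−ΔΔCt), where ΔCt is COX1 minus reference and ΔΔCt is treated minus control. Selective loss should appear against both a nuclear reference and several untargeted mitochondrial transcripts, with mitochondrial DNA copy number steady.
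5. I'll include a morpholino binding around 200 nucleotides in, verifying that it spares synthesis and RNA. A scramble can't distinguish binding from blocking.
6. I'll give thiamphenicol alone and with the blocker, measuring synthesis and mRNA. Loss with the drug but not the internal oligo would suggest that abundance depends on translation.

That explanation is only a proposal. Labs find that ribosome inhibitors lower, raise or don't change COX1 mRNA, for unknown reasons, so a flat drug result wouldn't make the morpholino effect an artifact.

The depletion evidence rests on one cell line, so I must check it in our cultures. Any further target gets its own measurements, since its RNA might stay level despite good silencing. I won't write "degradation" without measuring half-life.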